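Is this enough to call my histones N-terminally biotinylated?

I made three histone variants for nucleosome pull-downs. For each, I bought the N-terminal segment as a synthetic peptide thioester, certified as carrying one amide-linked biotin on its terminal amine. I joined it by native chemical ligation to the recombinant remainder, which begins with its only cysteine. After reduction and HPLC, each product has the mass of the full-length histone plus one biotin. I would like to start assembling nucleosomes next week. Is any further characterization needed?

Match each observed mass to the calculated ligation product, and if it agrees within your instrument's tolerance, go ahead. The expected value is the mass of the biotinylated peptide thioester plus that of the recombinant fragment, minus that of the departing thiol.

Counting one biotin would be insufficient if you had treated whole histones with a labeling reagent. Even a 2-pyridinecarboxaldehyde can attach persistently at unintended positions or slowly leave the intended one, depending on the protein. You would then compare several reagents on each variant and examine placement and retention.

Your biotin, however, arrived already fixed to a defined position on the peptide. Its amide bond does not migrate or reverse under ligation or storage conditions, and the rest of the histone never met a biotinylating reagent. There is therefore no reason to screen chemistries or map the site.

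Check by analytical HPLC or a gel that unligated fragments are gone, keep the supplier's certificates with your spectra, and store the histones lyophilized. Then refold your octamers as usual.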